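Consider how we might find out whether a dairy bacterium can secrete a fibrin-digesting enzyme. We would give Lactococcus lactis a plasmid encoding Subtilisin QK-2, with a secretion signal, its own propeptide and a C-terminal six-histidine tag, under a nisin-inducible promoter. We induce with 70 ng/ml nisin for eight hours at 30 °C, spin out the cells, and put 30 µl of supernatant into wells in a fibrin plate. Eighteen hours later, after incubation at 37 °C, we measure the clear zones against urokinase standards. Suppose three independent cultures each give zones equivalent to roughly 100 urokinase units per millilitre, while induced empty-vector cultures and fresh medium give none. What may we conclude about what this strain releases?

A fibrin plate is cloudy with insoluble fibrin, and it clears where an active protease diffuses out and digests it. Our empty-vector cultures share the host, medium and nisin, so we can attribute the clearing to the inserted gene. Might the histidine tag distort the result? A tag that spoiled folding or secretion would cost us activity, but six histidines cannot digest fibrin, and we are asking only what this strain, tag included, releases. We may conclude that it reproducibly releases active Subtilisin QK-2 into the medium, giving fibrin-clearing activity equivalent to roughly 100 urokinase units per millilitre under these conditions.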